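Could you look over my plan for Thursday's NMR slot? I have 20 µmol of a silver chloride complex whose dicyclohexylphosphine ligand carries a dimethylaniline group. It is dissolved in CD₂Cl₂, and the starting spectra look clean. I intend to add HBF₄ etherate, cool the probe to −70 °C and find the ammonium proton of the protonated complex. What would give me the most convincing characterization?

Replace the HBF₄ with 5 µL of 4 M HCl in dioxane, added in a dry ice bath. Triflic acid can expel AgCl and protonate phosphorus despite cooling, and I would expect the same of HBF₄, although that is untested. Extra chloride seems to hold silver on the ligand as a dichloroargentate.

Start at −70 °C, and don't discard a sample showing only a phosphorus hump. Try −60, then −50 °C, stopping there to limit decomposition. A new doublet surviving proton decoupling, alongside your N–H, is the evidence you want. Precedent covers only one ligand, so repeat spectra to check stability.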